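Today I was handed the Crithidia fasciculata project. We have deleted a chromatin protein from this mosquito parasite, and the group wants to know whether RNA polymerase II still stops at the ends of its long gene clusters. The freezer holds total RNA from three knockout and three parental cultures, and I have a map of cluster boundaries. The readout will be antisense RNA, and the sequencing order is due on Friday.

Most people would order rRNA-depleted libraries alone, since these keep RNA with and without tails. But keeping a transcript does not guarantee that I can see it change. In bloodstream Trypanosoma brucei, depletion recovers 10–100 times more baseline antisense than poly(A) selection. That probably explains why it misses the local peaks caused by losing base J. If a fraction f rises k-fold, the total changes by 1 + f(k − 1), so a sixfold rise in 1% gives me just 1.05-fold at any depth.

Could I use poly(A) alone, then? No, because it barely registers the broad increase, up to about twofold, that depletion reveals after loss of histone variant H4v. My mutant could have either kind of defect, so I need both.

1. I will split each of the six samples into a stranded oligo(dT)-selected library and a stranded, random-primed, rRNA-depleted library.
2. I will count each strand along whole chromosomes in 5 kb windows with 1 kb steps, widening them if counts are sparse. Cluster direction defines antisense, so head-to-tail readthrough will be sense.
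3. I will convert to reads per million mapped reads and divide knockout by parent within each preparation. Scaling to total antisense or cluster interiors would erase a uniform rise.
4. I will plot the ratios against boundaries, scoring peaks at the ends separately from cluster-wide increases.
5. I will check that sense coverage is stable and compare parental antisense between preparations. If I can borrow T. brucei RNA, J-null and H4v knockout samples, with their parent, will control for poly(A) selection and depletion respectively.
6. I will report each result with its RNA fraction.

Crithidia may behave differently, and my paired libraries will show whether it does. Both measure steady-state RNA, so I would need nascent RNA to separate readthrough from altered processing or stability.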